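Dear colleague,

Anyone rearing insect larvae would assume that boxes sharing a room, and equally warm at harvest, had been equally warm throughout. Yet moist feeds heat themselves on different schedules, probably through microbes and larval growth, and a final reading can conceal days of overheating.

Immunologists face something similar when ranking T cell receptors by an activation marker. The marker approaches a plateau, so overnight a weak receptor draws level with a strong one. In both fields, the ending hides the history. Now to your plan.

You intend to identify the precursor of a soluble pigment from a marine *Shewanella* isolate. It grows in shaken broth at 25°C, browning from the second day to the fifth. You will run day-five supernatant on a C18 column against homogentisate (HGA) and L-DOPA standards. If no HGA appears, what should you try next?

You too would be asking a final sample about earlier events, whose traces may have cleared. Day five is your harvest reading, and HGA may be your vanished heat, probably lost to oxidation. You could reject an HGA-derived pigment wrongly. Unlike the receptor marker, which lingers, this signal can disappear altogether, so waiting longer is unlikely to help.

Repeat the culture and sample as the first brown tint appears. In *Aeromonas media*, HGA peaks at that point and is very low 12 h before or after, though the broth darkens for two more days. For your isolate this is only a suspicion, so bracket the onset at intervals of 12 h or less. Acidify and freeze each cleared supernatant promptly, and confirm any candidate peak by spiking with HGA.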